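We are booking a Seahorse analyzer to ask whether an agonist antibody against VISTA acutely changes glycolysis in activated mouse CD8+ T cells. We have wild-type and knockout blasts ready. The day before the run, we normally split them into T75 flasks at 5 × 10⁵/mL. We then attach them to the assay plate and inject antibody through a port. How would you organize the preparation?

The customary split favors growth but strips surface VISTA within a day, so wild-type blasts would resemble knockouts. Activation is easily blamed, yet dense blasts retain VISTA for at least 72 hours.

Keep both genotypes at 3 × 10⁶ live cells/mL or above, for example 600,000 cells per 200 µL in 96-well plates. Transfer them to the analyzer plate as late as possible and keep the run short. This threshold has only single-laboratory support, so stain untreated companion wells at the start and finish before believing a flat response.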